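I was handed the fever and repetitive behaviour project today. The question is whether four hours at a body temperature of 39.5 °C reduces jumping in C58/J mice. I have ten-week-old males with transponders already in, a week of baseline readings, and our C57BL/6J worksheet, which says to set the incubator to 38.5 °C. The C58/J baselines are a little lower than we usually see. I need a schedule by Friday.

My first thought was that cooler mice would need extra heat, but resting temperature does not predict how far above the air a heated mouse settles. C57BL/6J settles about a degree above it. C58/J reaches my target in air at 33.5 °C, fully five degrees below the worksheet value. Copying the worksheet would send them over 40 °C, and I cannot count on trimming one degree to protect them. Their hyperactivity might explain this, though that is untested.

So my schedule begins with three pilot animals at 33.5 °C. That figure has little independent confirmation, and I need to check it in our incubator. I will take readings five minutes apart until they flatten, and no more than twenty minutes apart afterwards. If they flatten too low, I will go up half a degree and wait again. If the hottest mouse approaches 40 °C, I will come down. I will ask our vet to approve removal and cooling at 40.5 °C or any distress.

Jumping tests get booked once every trace stays within 39.5 ± 0.5 °C for a full session.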